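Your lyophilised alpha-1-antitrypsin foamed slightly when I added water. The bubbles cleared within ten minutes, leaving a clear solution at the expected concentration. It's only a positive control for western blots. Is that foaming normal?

Yes, slight foaming is normal. Proteins stabilise the bubbles formed as water displaces air from the dried cake. A clear solution at the expected concentration is fine to use as your western control.

Freeze it in single-use aliquots at the datasheet temperature. With the next vial, running the water down the wall and swirling gently will reduce the foam.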